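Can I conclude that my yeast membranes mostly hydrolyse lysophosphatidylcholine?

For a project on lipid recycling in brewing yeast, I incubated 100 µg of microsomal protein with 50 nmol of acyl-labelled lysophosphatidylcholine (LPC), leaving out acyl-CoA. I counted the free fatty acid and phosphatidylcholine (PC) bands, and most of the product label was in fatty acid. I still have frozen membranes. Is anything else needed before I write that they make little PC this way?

Best answer: Yes, because your dose may have chosen the product. Flooding membranes with LPC can favour hydrolysis and hide transacylation. You added 500 nmol/mg, whereas the native pool in safflower microsomes, for scale, is around 14 nmol/mg.

Measure your own pool by TLC followed by gas chromatography of methyl esters with an internal standard. Then repeat with added LPC, A, at or slightly below the endogenous amount per tube, E, sampling over 15 minutes at 30 °C. Raise the specific activity if counts are low. Evidence for the dose effect is slim and comes from seed tissue, so test 0.5, 1, 2 and 5 times E in yeast.

Check diacylglycerol as well, since label there has probably passed through PC. Add it to the PC counts to get T, and call the fatty acid counts H. The transacylated share is T/(T + H).

Native LPC also dilutes your tracer. Assuming the two mix and react alike, PC formed is approximately T/(2S), where S is the stock specific activity multiplied by A/(A + E).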